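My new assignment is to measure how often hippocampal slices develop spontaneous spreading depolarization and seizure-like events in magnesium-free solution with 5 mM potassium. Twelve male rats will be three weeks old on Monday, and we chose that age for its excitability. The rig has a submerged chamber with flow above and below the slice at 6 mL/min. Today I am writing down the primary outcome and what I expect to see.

Young tissue tempts me to expect plenty of spreading depolarization (SD), but species and chamber matter more. Submerged rat slices rarely produce it, even at three weeks with two-sided flow. I will make seizure-like events my primary outcome, expect them in roughly three quarters of slices over an hour in CA3, and log SD as an exception.

If SD is essential, I need mice, where about 80% of slices should show it on this rig. The evidence behind these figures is narrow, so I will run some mouse slices as a positive control.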